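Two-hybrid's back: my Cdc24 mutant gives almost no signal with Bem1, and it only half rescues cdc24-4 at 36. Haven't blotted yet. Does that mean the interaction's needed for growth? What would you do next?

Not yet. It fits with the interaction helping growth at 36, but an unstable or poorly expressed protein would give you both results, so the blot comes first. Even if the mutant is stable, half rescue could mean that binding is helpful but dispensable, or that it is essential and your mutant retains some. Inactivated Cdc24-4 may also persist and occupy Bem1, outcompeting a weak binder that would work well alone. That doesn't happen with every ts protein, so check it in step 4.

I'd work in this order:

1. Blot both the two-hybrid fusion and the rescue construct beside their wild-type versions, sampling the rescue strain at 25 and after two to three hours at 36. You'll need a tag to distinguish it from Cdc24-4. If levels are low, try another surface substitution before drawing conclusions.
2. Check that the mutant still binds another partner, such as Far1 or Rsr1, using one that gives a clear wild-type signal. Losing everything suggests misfolding. Confirm the Bem1 defect by co-IP or pull-down, since two-hybrid can miss weak binding.
3. Repeat the rescue from a CEN plasmid with the native promoter, using three transformants each of mutant, wild type and empty vector. Spot tenfold dilutions at 25, 30 and 36, and look for large, round, unbudded cells.
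4. Shuffle the same mutant and wild-type plasmids into a cdc24 deletion on 5-FOA at 25, then test across temperatures beside the ts strain. If the mutant now grows well at 36, suspect competition, and confirm by putting cdc24-4 back. A defect that persists belongs to the mutant, and you'll see whether it appears only in the heat.
5. Break the interaction from the other side. The two proteins bind through their C-terminal PB1 domains, and Bem1 K482A is the usual binding mutant. If it gives a similar defect, and the double mutant is no worse, they are probably disrupting the same thing.

The most persuasive finish, if the defect holds in the deletion, would be to restore growth there by fusing your mutant to Bem1, with the wild-type fusion and unfused coexpression as controls. Failure would tell you little, because fusions can misbehave. For now, I'd say that the mutation reduces the two-hybrid interaction and impairs complementation of cdc24-4 at 36, with competition as one possible cause.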